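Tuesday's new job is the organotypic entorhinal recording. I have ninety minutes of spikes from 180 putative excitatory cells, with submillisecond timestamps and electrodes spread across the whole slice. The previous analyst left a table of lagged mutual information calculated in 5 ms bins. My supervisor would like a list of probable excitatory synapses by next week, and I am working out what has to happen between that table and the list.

Above all, I need to split the high scores by the sign of their lagged correlation. Mutual information is also large when one cell's spike forecasts another's silence. Those pairs are mostly unconnected, and having only excitatory cells doesn't protect me from them. If they are common, dropping them could give me several times more connections at the same precision. Background correction can wait, since it should add less.

I'll count source and lagged target states, with 1 for a spike, and compute n11·n00 − n10·n01. Then I'll plot information against correlation, note the tail's negative share, and keep the positives without calling the rest inhibitory.

Before deleting anything, though, I must settle the lag. Delays across this slice could span two or more bins, making real synapses look negative. If the correlograms show sharp peaks at varied delays, I'll rebin at 1 ms, scan lags, and take each sign at its peak. That combination is untested, so I'll try it on simulated networks with similar delays and choose my candidate cutoff there.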